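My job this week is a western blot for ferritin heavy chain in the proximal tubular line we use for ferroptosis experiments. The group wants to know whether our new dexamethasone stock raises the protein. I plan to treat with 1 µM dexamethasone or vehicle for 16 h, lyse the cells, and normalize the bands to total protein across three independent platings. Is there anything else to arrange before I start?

I would need early and late harvests if I were asking about erastin-induced death. Dexamethasone pushes that above vehicle at 16 h and below it at 24 h in a human tubular line. But these dishes get no erastin, and my question stops at whether a protein rises. Ferritin is already elevated during the sensitized phase anyway, so I would not read a stronger band as protection. One harvest with its vehicle control answers what I was asked. I will lyse at 16 h and run the blot.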